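Dear colleague,

When fast responders set the cutoff, slow ones get counted as failures. In mice given a virus-based cancer vaccine, T cells against a tumor self-antigen can keep increasing for weeks after the antiviral response crests. Screen at that crest and you may abandon a worthwhile antigen.

Likewise, the cattle bacterium Campylobacter fetus is typed by whether its sulfide blackens a paper strip within three days. Some strains need five, and are filed as making none. Both mistakes come from closing the books early, which brings me to your plan.

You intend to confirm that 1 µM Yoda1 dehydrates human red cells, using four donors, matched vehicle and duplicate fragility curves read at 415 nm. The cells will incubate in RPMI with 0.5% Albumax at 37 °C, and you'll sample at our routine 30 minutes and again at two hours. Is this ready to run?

Our routine time comes from saline, your equivalent of the quick sulfide producers. Your second sample looks generous but, like the early vaccine screen, still precedes the answer. You would wrongly decide that the drug fails in culture.

With 2 mM calcium in saline, half an hour suffices. In RPMI/Albumax, expect treated and vehicle curves to coincide for some 3 hours and separate at about 6, probably because RPMI has only 0.42 mM calcium. Please change your times to 0.5, 3, 6 and 24 hours, with vehicle at each, and add a 30-minute positive control at the same dose in the calcium saline.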